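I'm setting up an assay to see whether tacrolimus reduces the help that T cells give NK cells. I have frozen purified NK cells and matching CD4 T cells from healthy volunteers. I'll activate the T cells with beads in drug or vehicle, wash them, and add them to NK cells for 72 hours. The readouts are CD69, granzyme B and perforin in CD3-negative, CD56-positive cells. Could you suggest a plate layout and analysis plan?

Make one change before plating: give the NK cells a tracking dye and use it in place of the CD3-negative gate. Activated T cells can hand CD3 to NK cells during contact, so your gate could drop anywhere from one in twenty to more than one in three. Those are probably the cells receiving help. If drug treatment changes contact, the loss could also differ between arms and distort the apparent drug effect.

1. After thawing, check for T cells in the NK preparation, as the dye labels both.
2. Give the NK cells 5 µM CFSE for 10–15 minutes at room temperature, followed by quenching and thorough washing. Use less if toxicity or spillover is troublesome.
3. Plate that single batch alone, with vehicle-treated T cells and with drug-treated T cells. Reserve wells for unlabelled T cells and for unlabelled NK cells, which will show whether CFSE alters your readouts.
4. At 72 hours, break up cell pairs with EDTA and pipetting. Stain with a fixable viability dye and for CD56, CD3, CD4 and CD69, then fix and permeabilise for granzyme B and perforin. Put no antibody in FITC.
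5. Define NK cells as live CFSE-positive singlets throughout. Verify CD56, and retain cells that are CD3-positive or CD4-dim.
6. Make sure the dye still separates the populations and that T-only wells leave the gate almost empty. Genuine CD3-positive NK cells should have single-cell scatter and far less CD4 than T cells.

For each volunteer and arm, report the fraction f of labelled cells that your original gate would reject. Its error in percentage positive is f × [P(retained) − P(excluded)]. Measure this directly, since the supporting evidence covers few donors and the activation bias is an inference.

Finally, granzyme B and perforin can decline moderately in co-culture even as killing improves, so a dip need not mean your gate has failed.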